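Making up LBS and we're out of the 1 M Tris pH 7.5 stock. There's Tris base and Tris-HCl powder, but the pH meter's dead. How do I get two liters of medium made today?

You can set the pH by weight. For two liters at the usual 50 mM, use 12.7 g Tris-HCl and 2.36 g Tris base, which gives about pH 7.5 at 25 °C.

Dissolve both in about 1.8 liters of water with 20 g tryptone, 10 g yeast extract and 40 g NaCl. Make up to two liters, add 30 g agar if you're pouring plates, and autoclave as usual. If your recipe uses 20 mM Tris, use 5.08 g Tris-HCl and 0.94 g base instead.

It shouldn't need adjusting. If you check with pH paper, cool the sample first, because Tris reads lower when warm.

While the powders are out, the same 12.7 g and 2.36 g made up to 100 ml will replace your 1 M stock.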